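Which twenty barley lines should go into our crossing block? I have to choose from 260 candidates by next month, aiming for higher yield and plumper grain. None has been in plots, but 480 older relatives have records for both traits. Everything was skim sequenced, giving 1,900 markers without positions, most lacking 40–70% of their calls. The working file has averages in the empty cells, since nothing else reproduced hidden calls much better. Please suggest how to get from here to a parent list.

Revisit those averages first, because your ranking depends on them. They make sparsely genotyped candidates look ordinary. Poor reproduction of hidden calls does not rule out better predictions: multivariate imputation tends to help most at heavy missingness, even when recovery R² is near zero.

Restore the blanks and impute all 740 lines together, without trait records. Beginning with means, visit markers in order of increasing missingness. For each, train 100 random forest regression trees on its observed calls, using the other markers, and refill its blanks without rounding. Track sum((new − old)²)/sum(new²) after every sweep. Keep the matrix preceding its first increase, or finish at sweep ten.

Cross-validate GBLUP among the older relatives with this matrix and your existing file, reusing identical folds over several repeats. Pick the better predictor separately for yield and plumpness, and confirm it within subpopulations. Averages may still win for either trait.

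Then predict the candidates, combine the two breeding values with your economic weights, and choose twenty high scorers while limiting close relatives.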